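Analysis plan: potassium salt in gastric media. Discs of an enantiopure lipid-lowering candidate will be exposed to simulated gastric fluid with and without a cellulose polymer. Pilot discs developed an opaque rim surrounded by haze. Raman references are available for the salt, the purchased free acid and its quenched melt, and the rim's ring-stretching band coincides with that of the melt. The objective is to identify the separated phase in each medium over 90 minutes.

An amorphous assignment will require both a full spectral match to the melt and a negative test for crystalline order. The ring band is insufficient because an unmeasured polymorph could share it. Particle roundness will carry no weight, since crystallized droplets can retain their shape.

Disc, rim and haze will be measured separately, wet and without delay, at 2, 10, 20, 45 and 90 minutes, because the medium can change where crystals grow. We will monitor pH to recognize redissolution.

Order will be assessed by second harmonic generation at several polarizations. A narrow emission at half the excitation wavelength will count as crystalline product only where the corresponding Raman image excludes starting salt. Spectral comparisons will include 2850–3100 cm⁻¹ and use a crystal reference averaged over five orientations.

Ordered material matching neither crystalline reference will be recorded as a suspected new form and submitted for powder diffraction, with drying noted as a possible source of change. Replicates will be reported individually, and samples lacking an order test will not be labeled amorphous.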